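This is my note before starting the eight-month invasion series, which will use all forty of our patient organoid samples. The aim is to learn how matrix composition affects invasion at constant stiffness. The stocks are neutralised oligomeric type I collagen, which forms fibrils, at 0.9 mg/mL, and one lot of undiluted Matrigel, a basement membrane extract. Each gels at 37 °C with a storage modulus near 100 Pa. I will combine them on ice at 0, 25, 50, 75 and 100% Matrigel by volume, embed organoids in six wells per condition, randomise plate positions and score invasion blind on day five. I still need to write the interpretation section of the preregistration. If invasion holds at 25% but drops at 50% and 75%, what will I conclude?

The number I will write down is an invasion score against percent Matrigel. To read it as an effect of composition, I need organoids suspended in five gels of equal stiffness, and so far I know the stiffness of only two.

Plate position and scoring bias could produce a false drop, but randomisation and blinding cover those. Patient differences cancel if each sample sees every condition. Matrigel brings growth factors, but those fall within composition, broadly defined.

Does mixing two 100 Pa gels give a 100 Pa gel, though? Each stock dilutes the other. At 25, 50 and 75% Matrigel, collagen falls to about 0.68, 0.45 and 0.23 mg/mL. From general knowledge of these materials, they form largely separate networks, each with a modulus rising roughly as concentration squared or faster. If the contributions simply add, the square law gives 25 plus 25, or 50 Pa, at the midpoint and about 63 Pa on either side. A cube law gives only 25 Pa at the midpoint. Interactions between the networks might compensate, but matching endpoints cannot tell me that.

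My collagen also starts out dilute, so at 50 and 75% it may barely form a connected network. Cells could lose the support they pull against, or organoids could sink before gelation. Invasion holding at 25% and then dropping is therefore just what mechanical weakening might produce, and also what inhibition by basement membrane would produce. Would pure Matrigel separate the two? A rebound there would suggest softness, but low invasion would settle nothing, since there are no collagen fibrils to follow.

I think unequal stiffness is likely, although I have not measured it, and forty patients would only reproduce the ambiguity more precisely. Before using any, I will measure the modulus of all five cell-free mixtures, gelled as in the assay. If the middle sags, I will reformulate with more concentrated stocks until the moduli match.

The preregistration will say that a drop supports a composition effect, including the accompanying fibre architecture, only across gels measured to be equally stiff. With the present recipe unmeasured, I could not conclude that.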